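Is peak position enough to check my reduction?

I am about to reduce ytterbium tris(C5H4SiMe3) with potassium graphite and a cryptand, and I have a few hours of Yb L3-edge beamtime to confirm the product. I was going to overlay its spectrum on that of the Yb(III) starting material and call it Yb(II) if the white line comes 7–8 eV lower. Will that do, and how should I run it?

Yes, that is the right test for your compound. Looking for a large drop goes wrong when the incoming electron lands in 5d, as it does with this ligand set for Gd, Tb, Dy, Ho, Er and Lu. Their white lines move by about 2 eV at most, so properly reduced material looks trivalent. You have ytterbium, which uses the electron to complete its 4f shell and shows the full 7–8 eV change. Samarium and thulium also give the large shift.

Here is how I would spend the time.

1. Mount the product and starting material separately in a glovebox, using a dry, inert diluent, and keep them sealed on the way to the beamline.

2. Ask for an unfocused beam and an evacuated cryostat at 8–100 K, and use them together. The corresponding Sm(II) compound keeps for hours under those conditions, although it oxidizes in seconds in a focused beam at room temperature, even under argon.

3. Reference both spectra to the same calibration foil, and subtract backgrounds and normalize in the same way.

4. Collect several scans of the product and compare the first with the last before averaging. If intensity shifts from the lower peak to the higher one, the sample is oxidizing during measurement, and you should move to fresh material.

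5. Overlay the spectra and read off the white-line energies. A substantial peak remaining at the starting material's position points to Yb(III), whether from incomplete reduction or later oxidation.

You may see people working on the 5d cases inspect second derivatives for the loss of a shoulder just below the white line. Skip that here. Ytterbium retains its shoulder on reduction, so that test would fail a good product.

If the dominant peak sits 7–8 eV below the starting material's and holds steady between scans, assign the product as Yb(II) and carry on with your chemistry.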